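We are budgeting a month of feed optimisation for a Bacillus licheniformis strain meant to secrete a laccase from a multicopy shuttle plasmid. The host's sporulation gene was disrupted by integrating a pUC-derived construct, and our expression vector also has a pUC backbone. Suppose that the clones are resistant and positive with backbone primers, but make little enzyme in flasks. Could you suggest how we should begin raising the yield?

Primers that also amplify the chromosome cannot prove transformation in any organism. In B. subtilis, hosts built by plasmid integration can retain E. coli vector DNA, and matching shuttle vectors may recombine there, giving resistance without free plasmid. For your B. licheniformis, treat that as a risk to check before spending the month.

Start by comparing the knockout construct with your expression vector, particularly the selection markers. Run your PCR on the untransformed strain and replace the primers if it is positive. Laccase primers alone will not tell you where the gene sits.

If shared sequence remains, make minipreps from several clones, using lysozyme to open the cells. Examine them undigested and digested next to your original plasmid, looking for free plasmid and the entire fragment pattern.

If many lack it, try a host without vector remnants first, though yield may not improve. Integration is only one candidate explanation, alongside the signal peptide and folding. Book the fermenters once you have a clone with confirmed free plasmid.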